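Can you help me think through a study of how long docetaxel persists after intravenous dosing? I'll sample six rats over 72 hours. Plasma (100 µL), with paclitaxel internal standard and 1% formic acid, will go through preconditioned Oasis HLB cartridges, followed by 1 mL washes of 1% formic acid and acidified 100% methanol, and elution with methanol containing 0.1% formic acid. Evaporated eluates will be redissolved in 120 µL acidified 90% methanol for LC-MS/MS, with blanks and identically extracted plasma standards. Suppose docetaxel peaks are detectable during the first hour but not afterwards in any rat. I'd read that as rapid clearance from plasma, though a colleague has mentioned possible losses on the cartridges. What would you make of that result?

I'll follow the drug through the cartridge. Docetaxel is neutral and lipophilic, and HLB holds it by reversed-phase interactions, so it should stay bound during loading and the aqueous acid wash. The next wash, though, is acidified 100% methanol, which is essentially the elution solvent. There is no ion-exchange interaction to retain the drug, and 1 mL is several bed volumes for a small cartridge. I'd expect most of the docetaxel and paclitaxel to go to waste at that step.

Would the internal standard and extracted calibrators compensate? They can correct a proportional loss while peaks remain measurable, but they can't restore signal. If recovery were, for illustration, 1 to 5%, the detection limit would rise roughly twenty- to a hundredfold. The high standards might still give a respectable line, while the low ones disappeared and paclitaxel peaks were weak throughout.

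I also have to allow that docetaxel really does fall steeply in the first hour. Much of that is distribution into tissues, however, followed by a slower phase that a sensitive assay should follow for many hours at usual doses. Poor recovery would reveal only the early, high concentrations and hide that tail in every rat, which is just the pattern described.

So I'd read the result as probable extraction failure, as your colleague suggests, and wouldn't estimate clearance or persistence from it. Before dosing, replace the methanol wash with a weak one, such as 5 to 30% methanol in water, keeping pure methanol for elution. Run spiked plasma through both versions and analyse the flow-through, washes and eluate against blank extract spiked afterwards. I'd expect most of the drug in the original methanol wash. Then confirm recovery and a quantification limit around 1 ng/mL or lower before using study samples.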